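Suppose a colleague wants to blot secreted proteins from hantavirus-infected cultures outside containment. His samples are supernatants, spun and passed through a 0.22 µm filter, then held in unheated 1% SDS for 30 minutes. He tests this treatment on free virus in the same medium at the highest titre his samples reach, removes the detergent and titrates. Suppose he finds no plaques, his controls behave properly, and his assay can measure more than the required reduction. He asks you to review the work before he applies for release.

His test is the right one for these samples. A pass on free hantavirus misleads when it is used to certify infected cells, which can remain infectious after unheated 1% SDS. For such lysates, he would start with 0.5% NP-40 substitute for 30 minutes and validate by culturing treated cell material. But his supernatants are spun and filtered, so he is using a cell-free test to support a cell-free sample.

The review can follow the ordinary steps.

1. Confirm that the written procedure includes the spin and filtration, since these define the material being approved.
2. Compare the test material with the real samples. The medium is the same and the titre covers his highest, so the test represents them.
3. Check that the procedure specifies the conditions he tested, including the final SDS concentration, the temperature and the full 30 minutes.
4. Record the controls. Virus processed without SDS should be recovered, and a little virus added to processed, virus-free reagent mixture should still form plaques. These show that the blank wells are not explained by handling losses or leftover detergent.
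5. Calculate the reduction that the assay demonstrates. Subtract the log10 detection limit from the log10 titre of the processed untreated control, allowing for dilution and the volume plated. Report the reduction as at least that value. In his case, the measurable range exceeds the requirement.
6. State in the application that it covers filtered supernatants in this medium, up to the tested titre. It does not extend to the monolayers they came from.

He has no need to change detergent or add a test on infected cells. Endorse the application, and let him proceed with SDS once biosafety approval is given.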